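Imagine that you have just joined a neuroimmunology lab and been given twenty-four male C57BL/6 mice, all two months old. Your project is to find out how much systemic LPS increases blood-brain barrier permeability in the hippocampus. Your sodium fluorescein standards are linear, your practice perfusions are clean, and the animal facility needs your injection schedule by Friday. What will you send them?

Dose twice, at 2 mg/kg intraperitoneally, an hour after the lights go out on successive nights. Measure leak a full day after the second injection, and you can expect consistent fluorescein entry with deaths being rare.

Why not just inject more, once? Because there may be no happy medium. Three milligrams per kilogram does little to the barrier, while five already kills some animals.

Now, this is one laboratory's starting point, and findings elsewhere are uneven. So begin with a few mice, and see that they survive and leak more than time-matched controls.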